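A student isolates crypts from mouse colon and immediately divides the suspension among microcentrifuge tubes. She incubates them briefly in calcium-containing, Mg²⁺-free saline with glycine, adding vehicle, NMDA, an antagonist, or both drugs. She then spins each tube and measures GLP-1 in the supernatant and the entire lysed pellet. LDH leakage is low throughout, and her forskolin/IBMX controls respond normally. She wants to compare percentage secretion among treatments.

Question 1. When can omitting magnesium distort a crypt secretion assay?

Answer. The risk arises with established cultures attached to a coated surface. These can detach rapidly without Mg²⁺ even when calcium is present, although the evidence is informal. Crypts that float away are missing from the lysate, which inflates percentage secretion. Such cultures should keep Mg²⁺ unless before-and-after counts show that they tolerate less.

Question 2. Does that risk apply to her experiment?

Answer. It does not, because her crypts are in suspension from the start. They have no attachment to lose, and she recovers them by centrifugation and lyses the whole pellet. Her routine controls also indicate healthy cells. Omitting Mg²⁺ is a sensible way to relieve NMDA channel block here.

Question 3. How should she proceed?

Answer. She should keep her buffer and calculate 100 × supernatant / (supernatant + pellet lysate), using hormone amounts. She can then compare each drug with vehicle, and the combination with NMDA alone, across independent preparations, allowing for either increases or decreases.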